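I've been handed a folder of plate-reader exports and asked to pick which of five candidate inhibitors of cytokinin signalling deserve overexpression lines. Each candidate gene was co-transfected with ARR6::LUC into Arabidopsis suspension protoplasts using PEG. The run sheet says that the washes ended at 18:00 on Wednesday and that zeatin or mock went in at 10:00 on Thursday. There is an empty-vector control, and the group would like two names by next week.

These curves come from a plasmid that starts expressing soon after it enters the cell, with or without hormone. By Thursday morning, it had been doing so for sixteen hours. If I call that background B and the hormone's contribution S, the fold change is 1 + S/B. Overnight accumulation probably makes B large enough to bury most of the response, while endogenous genes remain inducible.

That matters because I am looking for a loss of induction. If the control has hardly any visible response, I could end up ranking noise and spending months on the wrong plants. Dividing by the first reading won't remove the problem. I need a same-day run before I name anything.

I'll finish washing at 09:00 and leave the cells at roughly 25°C. Every mix gets the same total DNA, topped up with empty vector, or the extra plasmid alone could mimic inhibition. I'll include a type-B response regulator as a positive control, remembering that it can lift the mock signal too.

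At 15:00, I'll split each sample into at least four wells per treatment, bring D-luciferin to 200 µM, and collect readings every five minutes. At 16:00, I'll add trans-zeatin to 1 µM, or mock, and restart straight away. A quick promoter should crest around 17:00 to 18:00, and the reader can run for up to ten hours.

Once I've checked that partner wells matched beforehand, I'll integrate from hormone addition onward. I want treated area divided by mock area, and treated area minus mock area, for each candidate against empty vector.

Six hours is only known to suit one culture, so my first plate will test the control at four, six and eight hours and overnight. Separation relative to scatter will decide. If all remain flat, I'll check a native target by qPCR to see whether the cells are responding.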